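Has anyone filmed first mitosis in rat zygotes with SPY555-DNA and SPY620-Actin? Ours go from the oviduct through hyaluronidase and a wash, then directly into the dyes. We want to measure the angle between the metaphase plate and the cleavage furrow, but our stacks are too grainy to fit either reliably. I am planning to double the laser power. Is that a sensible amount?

What stands out is that hyaluronidase clears the cumulus but leaves the zona pellucida. In mouse zygotes, removing that layer reportedly gives far stronger labeling, even with such small probes. This is one lab's qualitative finding and is not established for rats, but test it before risking division with extra light.

Split a batch of siblings. Dip half in acid Tyrode's under observation, just until the zona goes, and promptly give them several gentle washes. Stain both halves using the mouse recipe as a starting point, substituting your rat medium for KSOM: 500 µL, DNA probe at 1:1,000, actin probe at 1:2,000, 1.5 hours, 37°C, humidified 5% CO₂, and no oil. Wash and mount with each probe at 1:1,500 before overlaying oil.

Your present exposure may saturate stripped embryos, so set a common, unsaturated one on the brighter half. For each channel, divide stripped by intact intensity after subtracting background. Adopt removal, with its own exposure, if the gain is useful and division keeps pace with unstained intact and stripped controls.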